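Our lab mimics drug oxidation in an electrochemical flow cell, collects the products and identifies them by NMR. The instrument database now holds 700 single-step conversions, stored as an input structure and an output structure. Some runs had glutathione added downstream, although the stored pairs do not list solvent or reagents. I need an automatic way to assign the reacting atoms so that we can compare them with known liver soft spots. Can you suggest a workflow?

Although an electrode replaces the enzyme, your records have the same gap as metabolic ones: products contain atoms that appear nowhere among the inputs. That makes the mapping software a major decision. RXNMapper can account for a solvent-derived oxygen by relocating one already in the drug, creating a false soft spot. Use maximum common substructure (MCS) matching, which can leave new atoms unmatched. Before any chemical rules, expect about two thirds of labels to be exactly right with MCS or LocalMapper, and about half with RXNMapper.

1. Keep only single transformations, excluding chiral inversions. Normalise tautomers and charges, count heavy atoms, and check containment in both directions.
2. Find glutathione adducts first, since bond orders may differ, and assign the atom that accepts sulfur. For other larger outputs containing the input, assign whichever atoms acquire a neighbour.
3. For smaller outputs contained in the input, assign the lost carbon at the broken bond, or the remaining neighbour if a heteroatom is lost. Hydrolysed esters take the carbonyl carbon, or phosphorus or sulfur if inorganic.
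4. Class the others as complex. Oxidative halogen loss takes the halogen-bearing carbon. With an unchanged skeleton, use differences in charge or hydrogen count. Failing that, relax the MCS and use altered environments. Hydrolysed epoxides take both carbons, and hydrolysed lactones take the carbonyl carbon.
5. Extend labels to symmetry-equivalent positions, save the rule applied, and review complex cases by eye.

Those rough accuracies come from metabolism data, and the relocation explanation is likely but unproven, so verify both on your cell. Hand-label n = 1.96²p(1−p)/e² random conversions, about 140 for an anticipated accuracy p of 0.9 and margin e of 0.05. Give each mapper separate exact, partial and neighbour-only scores, because a correct atom surrounded by false ones passes an overlap test. Then examine partial matches for relocated atoms.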